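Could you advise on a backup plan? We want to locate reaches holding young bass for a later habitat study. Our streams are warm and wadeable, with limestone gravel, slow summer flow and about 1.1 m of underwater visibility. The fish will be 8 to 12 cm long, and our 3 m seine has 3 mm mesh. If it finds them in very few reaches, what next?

Most people would suspect the mesh, but bass that size cannot pass through 3 mm openings.

Consider instead that you are selecting sites with a tool that must trap an active animal to register it. Any such list reflects where capture succeeds as well as where animals live. Young bass probably avoid the advancing net, so your habitat study could omit many occupied reaches and describe only the easily netted ones.

Try snorkeling, even though your water is marginal for it. For bass it commonly yields double or triple the detections of a seine this size, although sometimes the two come out even. Murkiness reduces both, so it gives you no reason to stay with the net. Check that visibility exceeds 1 m on the day, then search all wadeable habitat along 100 to 200 m, heading upstream at around 2 m a minute. Repeat at least once that season before dropping any reach.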